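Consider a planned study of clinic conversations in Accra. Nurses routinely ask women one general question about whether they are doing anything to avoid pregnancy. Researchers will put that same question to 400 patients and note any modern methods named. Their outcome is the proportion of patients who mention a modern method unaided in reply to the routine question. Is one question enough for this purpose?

When the goal is prevalence of use, one question may fall short. At selected sites in Ghana and three other African countries, asking about each method afterward usually raises women's modern reports by a few points. Results differ between labs, so prevalence surveys should check this locally. Here, though, the outcome is what patients say unaided. Whether prompts would uncover real users or elicit false reports, those additions would lie outside that outcome. Ask the routine question, divide the number naming a modern method by the number asked, and report the result as unaided mention.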